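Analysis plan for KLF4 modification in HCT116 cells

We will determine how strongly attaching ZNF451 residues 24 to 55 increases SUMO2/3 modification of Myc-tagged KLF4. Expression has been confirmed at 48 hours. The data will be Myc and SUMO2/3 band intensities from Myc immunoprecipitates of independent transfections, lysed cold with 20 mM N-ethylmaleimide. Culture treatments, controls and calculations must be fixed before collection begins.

**Primary condition.** Cultures will receive no MG132, because proteasome inhibition can suppress modification by this module, probably through loss of free SUMO2/3.

**Controls.** We will compare the fusion with unfused KLF4 and a fusion mutated in both SUMO-interacting motifs. Single mutants will not count as inactive, since they can function in cells. Signal must disappear with ML792 (5 µM, four hours) to qualify as conjugation.

**Outcome.** R will equal SUMO2/3 intensity divided by Myc intensity. We will report R relative to a noncleavable KLF4-SUMO2 standard as an approximate modified fraction, acknowledging inflation by multiple SUMOs.

**Check on the primary condition.** Because evidence is limited and inconsistent across laboratories, separate cultures will receive vehicle, MG132, cycloheximide (30 µg/mL, 30 minutes beforehand) or both drugs. We will quantify R, total fusion, ubiquitin conjugates and free SUMO2/3, and examine hot SDS lysates for conjugates lost to insolubility. Parallel decreases in R and free SUMO with stable total fusion will be read as suggesting depletion. MG132 will be adopted only if it consistently increases the signal.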